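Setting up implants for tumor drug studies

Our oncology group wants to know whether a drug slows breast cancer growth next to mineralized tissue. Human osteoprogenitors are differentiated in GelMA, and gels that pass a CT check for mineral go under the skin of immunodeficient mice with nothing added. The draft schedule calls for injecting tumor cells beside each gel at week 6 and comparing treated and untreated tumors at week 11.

1. Add BMP-2 at implantation, because this experiment needs lasting mineral. Without it, cultured mineral can resorb after about week 5, and you could end up testing the drug beside an unmineralized gel.
2. Rescan before injecting tumor cells, because passing CT before surgery does not establish persistence.
3. If BMP-2 would confound the biology, redesign the experiment to finish by week 3, while mineral is likely to remain.
4. Check that shorter window with weekly pilot scans through week 5, because the supporting evidence is sparse.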